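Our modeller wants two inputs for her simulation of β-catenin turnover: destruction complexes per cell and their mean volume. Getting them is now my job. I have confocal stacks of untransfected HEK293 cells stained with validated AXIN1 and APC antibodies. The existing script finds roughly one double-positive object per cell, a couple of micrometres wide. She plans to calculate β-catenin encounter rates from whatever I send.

Images like these arise when adenoviral E1B-55k, always expressed in HEK293, draws native AXIN1, APC, DVL2 and tankyrase into what is typically a single perinuclear aggregate of 1–4 µm. No transfection is needed, and good antibodies faithfully report it. Her simulation could thus get one giant sink while missing the dispersed complexes.

I should hold the numbers back and test this, since the bodies' visibility differs among labs and sitting near the nucleus is not diagnostic.

The essential addition is an E1B-55k co-stain. I will set its cutoff on cells without the protein, build a 3D mask, fill the shell's interior and allow a margin for resolution and registration. Overlapping AXIN1/APC objects will be listed separately. Only then will I threshold the fainter foci and measure diffuse signal, in at least 100 cells per condition.

I will check dispersal with two independent siRNAs against a control, verified by immunoblot around 72 hours. Her inputs also need confirming in an unrelated, E1B-55k-free line with intact WNT signaling. Even there, foci are only candidates, and confocal counts may miss smaller complexes.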